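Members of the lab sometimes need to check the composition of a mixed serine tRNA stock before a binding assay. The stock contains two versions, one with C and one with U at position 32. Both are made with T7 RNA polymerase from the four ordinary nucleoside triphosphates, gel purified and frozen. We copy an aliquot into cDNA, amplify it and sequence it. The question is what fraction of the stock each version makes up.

1. Confirm the source of the RNA. Cellular serine tRNA can carry m³C at position 32, where general fidelity is a poor guide to enzyme behavior. Even the M-MuLV derivative ProtoScript II reads through that base with abundant C-to-T changes. These stocks are transcribed from ordinary nucleotides and never meet a methyltransferase, so that concern does not apply.

2. Use the routine reverse transcriptase under its supplier's conditions. The template is unmodified, so ordinary fidelity and the ability to copy structured RNA are sound grounds for choosing it. No demethylase treatment or modified spike-in is needed.

3. Include a reaction without reverse transcriptase, because leftover template DNA would contribute to the counts.

4. Amplify with a proofreading polymerase for as few cycles as practical, which limits errors and bias.

5. Calculate the U fraction as T calls divided by the sum of C and T calls at position 32. Apart from the small background visible at neighboring cytidines, a T here means that the RNA contained U.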